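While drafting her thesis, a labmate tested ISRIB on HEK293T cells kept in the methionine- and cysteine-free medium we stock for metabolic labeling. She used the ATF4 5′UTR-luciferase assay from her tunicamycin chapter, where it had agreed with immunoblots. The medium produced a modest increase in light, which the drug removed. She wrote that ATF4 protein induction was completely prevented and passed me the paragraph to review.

This claim needs its own blot. During cysteine/methionine starvation, ISRIB can cancel the weak reporter response while only partly lowering endogenous ATF4, despite agreement under tunicamycin. She should collect both readouts simultaneously from fed, starved and tunicamycin-treated cultures, each with and without drug. For each readout, inhibition is the decrease with ISRIB divided by the increase with stress, provided that increase clearly exceeds noise. She should report both fractions and rest her protein claim on the blot. A residual band is likely, although the evidence is too limited to predict its strength.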